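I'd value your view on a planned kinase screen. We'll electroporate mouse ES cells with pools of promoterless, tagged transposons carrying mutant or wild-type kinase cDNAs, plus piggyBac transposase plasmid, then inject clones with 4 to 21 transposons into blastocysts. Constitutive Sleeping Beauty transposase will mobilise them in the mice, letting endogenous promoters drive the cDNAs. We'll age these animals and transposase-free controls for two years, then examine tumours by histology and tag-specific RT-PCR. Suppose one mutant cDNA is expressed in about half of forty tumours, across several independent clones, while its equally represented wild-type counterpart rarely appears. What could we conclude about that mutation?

I want to work out what else in this system could make a tumour and leave that cDNA looking responsible. Sleeping Beauty transposase stays active for life, and each excision typically leaves a footprint of about five bases, which could cause a frameshift. But there are only 4 to 21 elements per cell, and coding sequence makes up roughly 1 to 2% of the genome. Even a hundred hops in a lineage would leave only one or two coding footprints, rarely in a cancer gene. To explain about twenty tumours, footprints would have to be both frequently oncogenic and associated with the mutant construct. The wild-type construct leaves the same footprints, so I can dismiss this.

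The transposon itself also does more than deliver a cDNA, because trapping a promoter can disrupt the host gene. Likewise, electroporation, culture, the original piggyBac insertions or a stray integrated transposase plasmid could predispose a particular clone. These could explain individual tumours or a cluster from one clone, but hardly the same mutant recurring across independent clones while its matched counterpart does not.

Finally, I wonder whether RT-PCR is detecting a passenger, since each cell carries several cDNAs that could land near active promoters. The shared tag design and equal representation give the wild type the same opportunity, so its rarity shows that this background is low. Independent clones also make consistent hitchhiking with another cDNA unlikely.

I would conclude that the mutation is positively selected in tumours and is very likely an oncogenic driver, conferring tumour-promoting activity that the wild-type kinase largely lacks in this setting. Fewer tumours in the transposase-free controls would support the dependence on mobilisation. The result does not show that the mutation is sufficient alone or acts at its native expression level, which a conditional knock-in would address.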